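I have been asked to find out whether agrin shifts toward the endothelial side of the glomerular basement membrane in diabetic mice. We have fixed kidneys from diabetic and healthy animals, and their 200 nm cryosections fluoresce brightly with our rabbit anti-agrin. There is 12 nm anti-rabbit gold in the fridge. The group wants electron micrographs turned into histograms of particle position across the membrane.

Those histograms need plenty of particles, and our anti-rabbit gold may give very few. Bulky gold probably enters dense matrix poorly, however bright the fluorescence. I will therefore plan three layers: rabbit primary, unconjugated goat anti-rabbit IgG, and then anti-goat gold, blocking with IgG-free BSA. The middle antibody may reach buried primaries and give the gold more accessible targets. It adds up to roughly 10–15 nm, so I can only interpret much larger shifts. Because the evidence is qualitative, I will also label a neighboring section with two layers and compare counts.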